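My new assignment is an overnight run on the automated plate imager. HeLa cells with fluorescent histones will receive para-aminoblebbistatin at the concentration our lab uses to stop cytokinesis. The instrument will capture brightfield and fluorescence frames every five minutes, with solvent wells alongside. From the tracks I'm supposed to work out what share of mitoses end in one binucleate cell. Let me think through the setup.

The number is meant to describe the drug, so I need to know whether taking the pictures changes it. Purple sea urchin embryos arrested with this compound start constricting under 5–7 minutes of intense white fiber-optic light, and can divide with no washout. That hasn't been established for HeLa cells, brightfield or fluorescence excitation. Still, I can't just call the compound photostable and move on. Solvent wells won't settle it, since they have no block to lose. I need treated cells that haven't been filmed.

First, I'll prepare matching plates from one cell suspension and one drug mix, each with solvent wells. I'll use our HeLa dose, since the urchin recipe needn't transfer, and keep both plates covered during handling.

Second, one plate gets the real program, including both channels, focusing and the full duration. The other stays dark at the same temperature. I'll check for warming in the illuminated medium. The urchin release might come from light inactivating the drug or from heat letting partly inhibited cells constrict, so I need to control both.

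Third, I'll confirm that solvent cells have divided, then score both plates at the same endpoint in the same way. Pronounced furrows or completed divisions mean escape. A slight waist doesn't, and two nuclei in one cell are what I expect from a block. Since the dark plate has no movie, I'll compare final cell numbers and binucleate fractions to catch divisions already finished.

If both plates escape, I'll check the concentration, whether the drug dissolved, and when it went in. If neither does, I can use the program and its tracks. If only the filmed plate escapes, I'll try cutting light and heat and rerun the pair, because gentler settings aren't automatically safe. In that case I'll set aside the affected tracks and report endpoints from unexposed wells.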